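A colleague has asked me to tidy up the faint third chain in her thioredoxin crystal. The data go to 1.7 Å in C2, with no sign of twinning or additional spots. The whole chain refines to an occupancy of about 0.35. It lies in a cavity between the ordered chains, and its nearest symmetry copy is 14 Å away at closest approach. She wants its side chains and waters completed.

That occupancy makes me think of building in a tripled cell, but the purpose of doing so is to separate a molecule from a symmetry mate superimposed on it. With 14 Å between copies, this density belongs to one molecule and is simply weak. I will stay in the measured cell, lower the contour and build what I can see, using an ordered chain as a guide. Then I will refine with NCS restraints and one group occupancy, match its waters to that value, and check geometry, R-free and difference peaks.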